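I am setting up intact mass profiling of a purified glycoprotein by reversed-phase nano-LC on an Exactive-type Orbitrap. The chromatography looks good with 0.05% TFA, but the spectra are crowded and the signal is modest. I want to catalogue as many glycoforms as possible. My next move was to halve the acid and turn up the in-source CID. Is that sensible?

Try the collision cell first, by selecting All Ion Fragmentation at 10 eV. Crowding often comes from TFA adducts, spaced 113.993 Da apart, and this gentle setting can remove around nine tenths of them where full in-source CID achieves nothing. Halving the acid may boost signal, but the adducts stay. To clear nearly all the rest, swap TFA entirely for 0.05% difluoroacetic acid, accepting somewhat poorer separation. This has not been widely tested, so inject with and without each activation setting, comparing adduct ratios and sialic acid loss (291.095 Da).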